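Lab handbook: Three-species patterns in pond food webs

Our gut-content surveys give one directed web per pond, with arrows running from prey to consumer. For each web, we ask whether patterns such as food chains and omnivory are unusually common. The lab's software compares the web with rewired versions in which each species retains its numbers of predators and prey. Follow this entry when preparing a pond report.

1. Decide beforehand between count and concentration, and compute both if possible. Concentration divides a pattern's count by the total of connected trios. Rewiring alters that total, so the two can support opposite conclusions.

2. Launch four or more differently seeded runs, keeping every web's counts. Each rewired web normally descends from the last, so a single long run can linger among similar webs and understate chance variation.

3. Overlay the histograms and compare means, spreads and verdicts. This is the essential check, because a stuck run can look healthy alone. Agreement is reassuring, though it does not prove uniform sampling.

4. Where runs conflict, repeat with more switches before and between samples, giving the webs longer to diverge. Record lasting conflict as unresolved.

5. Calculate p = (b + 1)/(N + 1), where b of N rewired webs equal or exceed the pond's value, since skewed distributions make z-scores misleading. Multiply by the number of patterns tested.

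6. File the statistic, settings, fold enrichment and each run's p-value, so readers can see what replicated.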